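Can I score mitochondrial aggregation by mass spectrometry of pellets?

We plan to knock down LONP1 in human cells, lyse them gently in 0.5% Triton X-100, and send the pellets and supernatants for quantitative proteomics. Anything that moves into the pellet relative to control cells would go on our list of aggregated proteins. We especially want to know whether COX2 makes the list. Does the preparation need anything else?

Yes, add sonication before the spin. In LONP1-depleted human cells, COX2 pellets from mild Triton extracts, but sonication reduces that pellet, whereas CLPX and TID1 remain insoluble. Your list would lump these behaviors together, since the spectrometer only sees the fractions you supply.

Reserve part of every lysate and give the remainder eight 5-second pulses on ice, in the detergent. Spin both and calculate pellet/(pellet + supernatant). List a protein as strongly insoluble only if its excess over control survives sonication. Put those released on a separate list, as detergent-insoluble but sonication-sensitive.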